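Skin lesions in an OX40-Cre mouse look like the work of T cells, since those are the line's advertised target. However, it also deletes genes in epidermis and hair follicles, where disease can begin independently. Any selection tool can reach cells that its original description omitted.

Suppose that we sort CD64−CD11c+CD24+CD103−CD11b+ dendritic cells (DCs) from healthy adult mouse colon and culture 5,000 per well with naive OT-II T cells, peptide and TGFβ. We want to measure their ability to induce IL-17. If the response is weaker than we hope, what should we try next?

The cells in these wells are identified by a borrowed rule alone. When a second lineage satisfies such a rule, its behaviour is attributed to the first. Here the gate stands in for the Cre line, and atypical macrophages for the epidermis. They lack CD64, F4/80, CD88 and CX3CR1 and induce Th17 cells poorly, so they can make DCs seem feeble.

About 30% of this gate is CD14+, including both the macrophages and Th17-inducing DCs. CD64 exclusion keeps the former, and CD14 exclusion sacrifices the latter. Before altering the culture:

1. Stain for CD14 and CD26, with neither in the dump channel.
2. Apply the usual gates, then plot the two against each other.
3. Sort CD14−CD26+ DCs, CD14+CD26+ DCs and CD14+CD26− macrophages separately.
4. Repeat with equal cell numbers. If dilution was responsible, the purified DCs should outperform the original mixture.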